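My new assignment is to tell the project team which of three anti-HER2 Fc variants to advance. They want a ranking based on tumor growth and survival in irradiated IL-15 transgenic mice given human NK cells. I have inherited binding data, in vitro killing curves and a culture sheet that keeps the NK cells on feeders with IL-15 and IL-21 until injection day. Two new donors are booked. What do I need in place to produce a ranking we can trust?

I should rest the NK cells without cytokines for two to four days before they go into any mouse. Following the inherited sheet would deliver highly activated cells, and some donors' cells cause drastic weight loss within a couple of days. Animals reaching humane endpoints that early would tell me nothing about the variants, and I might blame a good antibody.

I'll expand extra, wash, and start with 48 hours in RPMI and 10% serum at a million cells per mL. The transgene takes over support after injection. CD69 ought to drop while viability, NKp46, NKG2D and especially CD16 stay put, since my comparison depends on that receptor.

Antibody-dependent killing seems to survive resting, but the evidence is slim. I'll recheck killing and pilot both donors in irradiated animals, looking for flat daily weights, scant human IFN-γ and NK cells still present three weeks on. A failure means resting four days or finding another donor.

Then I'll run untreated, NK-only, antibody-only and combination groups, using Fcγ receptor knockout IL-15 hosts so that mouse myeloid cells don't decide the ranking.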